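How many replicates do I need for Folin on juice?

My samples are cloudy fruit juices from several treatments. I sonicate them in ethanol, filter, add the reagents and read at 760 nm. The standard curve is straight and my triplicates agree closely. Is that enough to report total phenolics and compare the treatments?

Best answer: More replicates cannot reveal what you left on the filter. Juice particles can hold reactive compounds after sonication, so removing them first may lower Folin values by up to about a third, and unevenly across treatments. Centrifuging does not avoid this.

Resuspend the extract, react it cloudy, and filter through 0.22 μm Nylon 66 immediately before reading. Match the timing and handling for standards and blanks. The evidence is limited, so try both orders on split extracts. Unless they agree, your existing numbers describe only the clarified fraction.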